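## Immediate lysis hides camptothecin-induced R loops

In unfixed cultured human cells treated with 10 µM camptothecin for five minutes, DNA-RNA immunoprecipitation (DRIP) barely detects induced hybrids if you lyse immediately. Transient gains (those gone after an hour of treatment) are undetectable, and stable gains (those that persist) are reduced but detectable. Lysing at once to catch a brief response can therefore make you miss it.

After 15 drug-free minutes, transient gains appear and stable ones are larger. R-ChIP, which immunoprecipitates catalytically inactive RNase H1 from crosslinked cells, detects gains without recovery, indicating that they already exist when the pulse ends.

Camptothecin traps topoisomerase I cleavage complexes at these loci. SDS makes their nicks permanent, whereas recovery lets them reseal. The likely explanation is that the nicks destabilize nearby hybrids during extraction, but that link isn't established. Hybrids may also form or lengthen during washout, so recovery could misstate the gain's original size.

## Allow 15 drug-free minutes before lysis

1. When the pulse ends, remove the drug and wash with PBS.
2. Incubate in drug-free medium for 15 minutes. A sensible temperature is 37°C.
3. Lyse in buffer containing 0.5% SDS and 62.5 µg/ml proteinase K, then continue with DRIP.
4. Keep the interval identical for treated and vehicle samples, and report it.

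Alternatively, harvesting with Accutase, washing with PBS and pelleting over 15 minutes in total is workable, though not shown to be better.

## Check other cells, doses or poisons

The benefit is known at selected gain loci, themselves identified using a similar delay. It isn't established genome-wide, at loci that lose hybrids, in primary cells, or with other poisons, doses or timings.

For other conditions, compare replicate treated and vehicle dishes by DRIP-qPCR, with and without recovery. Include your target loci, a negative locus, a spike-in and RNase H controls. Confirm by potassium/SDS precipitation that recovery returns cleavage complexes to near baseline; otherwise, try the shortest interval that does. If recovery reproducibly increases any RNase H-sensitive gain, keep it. If all gains are equal or larger without recovery, lyse immediately for those loci. If neither shows gains, check drug activity and loci. This shows whether recovery helps, not why.

## Match the timing to the measurement

Lyse immediately when measuring peak cleavage complexes, because recovery reverses them. Direct lysis also suits baseline DRIP with no drug-treated arm.

To show that a gain predates recovery, R-ChIP is workable. Immediately crosslink cells expressing inactive RNase H1 with 1% formaldehyde for 15 minutes at room temperature. Its magnitudes aren't directly comparable with DRIP.

To detect gains by DRIP after five minutes of 10 µM camptothecin, allow 15 drug-free minutes before lysis.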